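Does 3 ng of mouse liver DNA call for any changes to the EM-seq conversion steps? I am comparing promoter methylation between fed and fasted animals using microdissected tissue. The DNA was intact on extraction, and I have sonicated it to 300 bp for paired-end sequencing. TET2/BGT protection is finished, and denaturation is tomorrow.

Most people would simply follow the kit, and that is right here. Denaturation becomes a concern when scarce DNA must stay intact over several kilobases, because one heat-induced break prevents amplification. Those libraries benefit from about 67% formamide at 80 °C. Your 300 bp inserts are far smaller targets, and no benefit has been shown for short reads. Add 4 µL formamide to 16 µL DNA, heat at 85 °C for 10 minutes, chill, and deaminate normally. Check conversion with your unmethylated control.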